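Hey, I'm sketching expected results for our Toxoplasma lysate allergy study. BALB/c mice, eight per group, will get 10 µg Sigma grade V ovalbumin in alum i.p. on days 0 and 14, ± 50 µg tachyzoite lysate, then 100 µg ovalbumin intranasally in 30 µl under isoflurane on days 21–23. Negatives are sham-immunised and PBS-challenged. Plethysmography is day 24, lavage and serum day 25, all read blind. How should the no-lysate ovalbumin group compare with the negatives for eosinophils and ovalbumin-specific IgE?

Let's start with the ovalbumin, because grade V carries endotoxin as well as antigen. We put 100 µg into the airway three times, and the negatives never receive it, so could the challenge alone create our difference? Endotoxin can recruit neutrophils and raise total lavage counts, but it gives very little eosinophilia in unsensitised mice. And we bleed only four days after the first intranasal dose, too early for an appreciable primary IgE response. Challenge alone falls far short on both endpoints. Heavy contamination could dampen the Th2 response, but it is unlikely to overturn two alum immunisations in BALB/c mice.

Now we take the supporting steps. Alum recruits eosinophils to the peritoneum and can raise total IgE, but it cannot generate ovalbumin specificity without antigen. Isoflurane and 30 µl of liquid can cause slight irritation, and they also help the dose reach the lungs. Both groups share that handling, along with plethysmography and any methacholine, and none of these produces substantial eosinophilia. Lavage 48 hours after the last challenge is well timed to catch the influx.

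So we should sketch the no-lysate ovalbumin group far above the negatives on both measures. As rough estimates, we expect eosinophils to make up 30 to 60% of lavage cells, around a hundred thousand or more per mouse, against about 1% or less in the macrophage-dominated negatives. Ovalbumin-specific IgE should be clearly positive, with the negatives at assay background. PBS-challenged mice are a suitable baseline for this comparison.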